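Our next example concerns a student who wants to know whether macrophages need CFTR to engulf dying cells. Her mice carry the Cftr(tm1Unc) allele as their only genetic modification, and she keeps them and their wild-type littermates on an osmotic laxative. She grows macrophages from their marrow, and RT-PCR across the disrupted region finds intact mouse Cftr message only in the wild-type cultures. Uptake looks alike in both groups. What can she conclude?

You would have reason to distrust this reading if the donors were gut-corrected. Those mice carry an FABP-hCFTR rescue transgene that is expressed in macrophages despite its intestinal promoter, and mouse-specific primers miss it. But look at her animals. The null allele is their only modification, and a laxative protects their intestines. They have no human gene to express, so her RT-PCR is the right check. She should compare the groups as usual, counting each mouse once, and conclude that this uptake does not require CFTR, with the confidence interval showing how large a contribution remains possible.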